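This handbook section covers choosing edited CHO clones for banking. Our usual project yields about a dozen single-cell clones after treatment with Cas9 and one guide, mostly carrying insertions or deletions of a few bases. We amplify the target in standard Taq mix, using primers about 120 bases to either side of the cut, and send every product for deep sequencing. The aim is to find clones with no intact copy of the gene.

1. Keep the standard PCR, because these primers flank the edit and the reads identify alleles.
2. Shortlist clones showing only frameshifts, since in-frame changes may preserve function. Check copy number if just one allele appears, because large deletions can hide.
3. Reserve optimization for assays in which a primer must reject small indels, which Taq can amplify at 1.5 mM MgCl₂. There, compare hotter annealing and 0.8–1.0 mM magnesium on known mutants, since outcomes differ among laboratories. No primer here has that job, so proceed as usual.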